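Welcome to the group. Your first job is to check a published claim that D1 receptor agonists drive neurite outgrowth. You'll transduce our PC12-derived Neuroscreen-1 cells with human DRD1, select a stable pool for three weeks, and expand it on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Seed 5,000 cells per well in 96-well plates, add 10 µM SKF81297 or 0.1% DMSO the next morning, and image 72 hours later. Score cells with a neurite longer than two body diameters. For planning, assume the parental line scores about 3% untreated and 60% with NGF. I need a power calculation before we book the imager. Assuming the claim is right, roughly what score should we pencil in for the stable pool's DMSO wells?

My first thought is 3%, since these wells get no agonist. But that figure belongs to untreated parental cells, and mine will have seen DMSO, transduction and selection, and will carry a new receptor. DMSO at 0.1% should do little. Collagen and serum are routine growth conditions, and neither transduction nor selection ordinarily produces neurites two body diameters long.

That leaves the receptor, and whether it is really idle in vehicle. PC12 cells synthesize, store and release dopamine, and RPMI supplies the tyrosine. I would be putting a dopamine receptor into a lineage that makes its ligand. Overexpressed D1 also has some constitutive activity toward cAMP. If D1 signaling drives outgrowth, as I'm told to assume, the DMSO wells have a route to it that the parental figure doesn't include.

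Could that route be negligible? Dopamine oxidizes in medium, 5,000 cells is a sparse culture, and I don't know how much this subclone releases. Still, release is continuous and occurs right beside the receptors, and the pool will have spent weeks in denser culture before seeding. Those weeks could also desensitize the pathway or favor low expressers that keep dividing, and replating will strip existing neurites. These considerations make me doubt a baseline as high as the 60% seen with NGF, but they don't justify treating the pool as unstimulated.

For power, guessing too low is the expensive mistake. If I assume for illustration that the agonist gives 40%, a baseline of 20% instead of 3% cuts the difference from 37 points to 20, requiring about 3.4 times as many wells at the same variance. A raised baseline could also make a true claim look like a failed replication.

I'll pencil in about 20% for the DMSO wells. That is a deliberately cautious planning value, and I'm only moderately confident of a rise and much less sure of its size. Before booking, I'll score a few vehicle wells of the pool on an ordinary microscope, with and without the D1 antagonist SCH23390, to get the real baseline and see whether the receptor is contributing.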